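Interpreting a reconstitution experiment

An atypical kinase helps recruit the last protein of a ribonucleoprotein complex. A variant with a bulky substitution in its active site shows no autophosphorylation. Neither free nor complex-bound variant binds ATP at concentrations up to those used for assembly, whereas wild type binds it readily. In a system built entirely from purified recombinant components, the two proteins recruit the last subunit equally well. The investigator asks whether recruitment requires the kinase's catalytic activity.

Rescue by an apparently inactive enzyme can mislead when the only evidence of inactivity comes from autophosphorylation or phosphate release. Such an enzyme may still bind ATP, split it once and hold on to the products. If each complex needs just one event, the mutant then rescues by performing the very chemistry it was thought to lack.

That explanation requires ATP to enter the active site. This variant fails to bind ATP under assembly conditions, even within the complex, and the wild-type control shows that the binding assay works. There can be no hidden round of cleavage, so a search for trapped ADP would add nothing. The recombinant system also excludes rescue by leftover endogenous kinase.

The usual analysis therefore applies. Quantify the recruited subunit relative to a core protein, subtract the background obtained without kinase, and compare variant with wild type across independent preparations. Equal recruitment supports the conclusion that catalysis is dispensable for this step under these conditions. ATP binding by the kinase also appears unnecessary, which is consistent with a scaffolding role.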